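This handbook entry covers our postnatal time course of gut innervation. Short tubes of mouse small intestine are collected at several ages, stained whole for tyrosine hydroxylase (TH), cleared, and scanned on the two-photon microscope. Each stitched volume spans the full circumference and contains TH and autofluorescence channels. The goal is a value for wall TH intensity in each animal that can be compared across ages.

Establish that the wall is complete before measuring it. A standard outline at a fixed location can enclose tissue that has shed its outer muscle and myenteric plexus, a loss easily missed at the bench and in optical sections. If some ages peel more readily, damage could resemble development.

1. Use matching intestinal positions, process the ages together and code the files. Position alone can shift brightness about twofold, and staining runs also vary.
2. Generate 3D surfaces of the whole tube from both channels, because missing layers are much easier to recognize across a surface.
3. View the model from all directions, with layers colored separately. A step from muscle down to submucosa marks peeling.
4. Display TH and locate both the myenteric and submucosal plexuses, settling uncertain areas in slices. Keep weakly stained but complete wall, which may show real biology.
5. Crop to fully intact wall. Reject tubes with none, since they lack part of the innervation being compared.
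6. Keep TH visible and excise bundles entering from the mesentery. They are bright enough to inflate the mean and can survive an autofluorescence outline. Recognize them by their path, because an intensity limit could also delete plexus.
7. Remove mucosa and lumen to avoid signal from dopaminergic cells and gut contents.
8. Mask the unaltered TH data and calculate mean intensity as summed intensity divided by retained volume.
9. Inspect the finished mask in 3D, compare excluded fractions across ages, and shift the boundaries slightly to see whether the trend depends on your cuts.
10. Measure fiber length in that mask before describing a change in density, since enzyme content can change without axons being gained or lost.

These exclusions have limited support, mainly anatomical reasoning and neonatal examples. Record values before and after trimming to learn how much they matter in your material.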